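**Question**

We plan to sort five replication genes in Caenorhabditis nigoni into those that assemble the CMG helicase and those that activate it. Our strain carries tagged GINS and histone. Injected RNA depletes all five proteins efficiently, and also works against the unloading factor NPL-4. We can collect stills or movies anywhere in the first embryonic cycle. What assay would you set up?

**Best answer**

People will ask whether RNAi works in your species, but your depletions settle that. The harder issue is that your two classes differ at the start of a process and may converge later. Turnover can wipe out a distinction while you wait. Fish-tank bacteria shifted by low antibiotic doses, for instance, can resemble controls soon after dosing stops, possibly because the water is exchanged.

Your perishable distinction is bound GINS. In C. elegans, it is recruited when the activator SLD-2 is depleted, yet little remains at mitosis even under npl-4 RNAi. Inactive CMG may simply be fragile. I'd suspect that mitotic scoring would inflate your assembly class too.

So don't treat mitotic loss as an assembly defect. Deplete each candidate alone and record the female pronucleus from the end of meiosis II. In C. elegans, both classes stay condensed longer, with GINS missing after assembly failure and persisting after activation failure. This requires replication to start on condensed chromosomes, so pilot cdc-45 and sld-2 RNAi in your species. Both should delay decondensation, and only sld-2 should leave GINS bound.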